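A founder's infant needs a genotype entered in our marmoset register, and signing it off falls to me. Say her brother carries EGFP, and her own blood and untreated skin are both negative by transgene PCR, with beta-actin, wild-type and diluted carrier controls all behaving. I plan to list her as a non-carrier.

Does her brother complicate this? He would if she had tested positive. Marmoset littermates share blood stem cells before birth, and a non-carrier's blood and skin can both carry a sibling's transgene. That is when I'd need fibroblasts frozen, thawed and recultured for at least 5 days.

But both her samples are negative and the controls work. Negatives in these tissues stay negative once a littermate's cells are removed, so culturing would add work without changing the answer. I'll enter her as a non-carrier.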